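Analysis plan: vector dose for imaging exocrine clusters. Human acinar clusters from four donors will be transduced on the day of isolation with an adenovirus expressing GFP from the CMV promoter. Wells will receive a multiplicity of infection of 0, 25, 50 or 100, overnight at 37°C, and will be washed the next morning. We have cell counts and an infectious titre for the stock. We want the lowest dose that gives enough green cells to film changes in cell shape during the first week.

Transduction will proceed at 37°C as proposed. Temperature would be a concern if labelling depended on the Amylase promoter, because warm acinar cells quickly become duct-like and shut that promoter down while the vector is still being delivered. An Amylase-Cre experiment would therefore call for overnight exposure at 4°C, followed by washing and rewarming. Our GFP is driven by CMV, which works in both acinar and duct-like cells. Loss of amylase expression will not prevent labelling, so a cold step is unnecessary.

On day three, we will stain nuclei and image randomly chosen fields with the same settings throughout. Wells without virus will set the fluorescence threshold. Efficiency will be the number of GFP-positive cells divided by the number of nuclei, and viability will be assessed in parallel wells. Fields will be pooled within each donor and dose, with donors serving as replicates.

We will choose the lowest dose that reliably provides green cells to film without an evident loss of viability. GFP will be interpreted only as a marker of transduction.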